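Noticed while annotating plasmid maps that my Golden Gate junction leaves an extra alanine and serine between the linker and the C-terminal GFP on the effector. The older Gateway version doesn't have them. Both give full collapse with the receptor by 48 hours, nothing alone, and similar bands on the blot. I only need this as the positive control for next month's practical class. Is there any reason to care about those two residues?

No, there's no reason to care about them for this purpose. Alanine and serine are small, uncharged residues that are common in linkers anyway, so you have effectively made the linker two residues longer. You have also done the comparison that matters: both versions give the same receptor-dependent collapse and accumulate similarly. Note the junction on the map and use whichever is easier to grow up.

For the class, plant condition and cultures will matter much more. Sow so that the plants are four to five weeks old on the day, streak from glycerol stocks the week before, and keep the infiltration density that already works. Have students put the pair and each partner alone on the same leaf, outlining the patches with a marker while they still look wet.

It is worth infiltrating a few spare plants yourself two days before the scoring session, so that anyone whose infiltration fails still has a clear collapse to look at.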